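A light-inducible RNA editor is designed to alter a message only on illumination. Its enzyme, however, stays active in darkness, and when overexpressed it edits without being recruited. The dark control therefore reads high.

The K78I mutant of the kinase LKB1 is intended as another zero. Yet it restores gene expression in cells lacking LKB1, probably through residual catalysis, so that function seems kinase-independent. The first control, and probably the second, retains activity that abundance or sensitivity makes visible.

**Worked case**

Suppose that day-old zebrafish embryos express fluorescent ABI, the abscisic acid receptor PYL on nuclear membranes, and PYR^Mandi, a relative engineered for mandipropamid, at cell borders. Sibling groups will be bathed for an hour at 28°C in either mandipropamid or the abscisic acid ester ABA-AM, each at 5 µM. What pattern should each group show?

Two clean patterns require an altered protein to have lost its former response entirely, whereas alteration often just reduces it. PYR^Mandi stands where K78I did, and generous ligand could magnify its remainder. Border signal after ABA-AM might then be misread as misplaced PYL.

In cultured mammalian cells, 5 µM ABA-AM weakly activates PYR^Mandi despite competing PYL, probably through residual affinity, while mandipropamid doesn't detectably activate PYL. Suspect, therefore, borders alone with mandipropamid, but nuclear rims plus faint borders with ABA-AM. To check, treat embryos expressing only PYR^Mandi and ABI. Then titrate ABA-AM downward through 200 nM, which leaks under 10% in culture, confirming that nuclear recruitment survives.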